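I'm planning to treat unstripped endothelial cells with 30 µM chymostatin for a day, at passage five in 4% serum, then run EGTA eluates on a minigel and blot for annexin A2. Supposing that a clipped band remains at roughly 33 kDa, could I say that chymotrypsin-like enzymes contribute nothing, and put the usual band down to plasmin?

Best answer: You're blocking one pathway and scoring a product that two could make. The survivor then collects credit for both. Similarly, a drug that destroys its target through two enzymes can stay potent when altered to use only one, probably because more gets into cells.

Your blot would understate the chymotrypsin-like activity, which probably comes from serum and can make most of the normal band. Block it, and plasmin's slightly larger fragment takes that band's place. A minigel may not separate them.

Resolve 30–36 kDa well, use a C-terminal antibody, and look for a small upward shift and a band near 31 kDa. Then compare EGTA-stripped cells recovering with no inhibitor, fresh chymostatin, 0.66 µM α2-antiplasmin, or both. It takes both to keep nearly everything at 36 kDa.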